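What links the two things I've been reading about? Mice without alpha-synuclein can walk worse after spinal injury despite having more surviving fibres, probably because the dopamine signal that turns spared wiring into steps is weak. Their walking scores conceal the protection.

In liquid crystals, an electric field reorients molecules but also distorts the focus of the microscope watching them, so raw intensities overstate differences between depths. Both manipulations appear to reach into the means of measurement.

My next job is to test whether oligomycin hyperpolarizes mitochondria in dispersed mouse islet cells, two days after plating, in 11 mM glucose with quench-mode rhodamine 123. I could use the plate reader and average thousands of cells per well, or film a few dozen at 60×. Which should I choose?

My equivalent of dopamine drive or a stable focus is constant light from the quenched mitochondria. Oligomycin can reduce that light in insulinoma lines, making total fluorescence fall without any hyperpolarization. Primary cells may do likewise, and the plate reader would give me tight error bars with no way of telling.

I'll take the microscope. Normalizing, which works for the liquid crystal, can't remove this error, so I need to separate the compartments. I'll read potential from nuclear regions, verified as mitochondria-free on a maximum projection of the high-pass filtered movie, and keep a separate mitochondrial trace. Falling nuclear fluorescence would support hyperpolarization. Dimming mitochondria beside a flat nucleus would indicate that my cells share the artifact.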